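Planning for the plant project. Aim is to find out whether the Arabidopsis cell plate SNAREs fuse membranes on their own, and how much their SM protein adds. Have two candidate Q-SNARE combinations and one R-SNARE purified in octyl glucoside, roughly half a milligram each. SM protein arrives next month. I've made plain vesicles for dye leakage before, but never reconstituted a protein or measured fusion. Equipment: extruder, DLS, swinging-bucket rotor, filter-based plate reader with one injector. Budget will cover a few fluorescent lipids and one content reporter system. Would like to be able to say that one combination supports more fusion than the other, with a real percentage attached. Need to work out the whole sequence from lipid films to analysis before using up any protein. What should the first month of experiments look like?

Build a lipid-mixing assay first, then confirm fusion with content mixing.

- In week one, extrude 85:15 POPC:DOPS films at 100 nm, with 1.5% each NBD-PE and rhodamine-PE in donors. Measure dye-dilution standards (460/535 nm).
- In week two, rehearse octyl glucoside solubilisation, dialysis, Nycodenz flotation and DLS without protein. Practise trapping biotin-phycoerythrin and Cy5-streptavidin, checking your filters (about 565/670 nm).
- In week three, reconstitute about 30 µg per SNARE set at 1:500 protein:lipid, checking incorporation by gel. Mix R donors with Q acceptors 1:4, including protein-free and R-SNARE-free controls.
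- In week four, compare three independent reconstitutions, adding content mixing (rhodamine-free vesicles, 1:1) with unlabelled streptavidin outside. Run both assays with probes swapped between matched R and Q vesicles too, since placement can change the signal, though this is untested for plant SNAREs.

Report content mixing for each orientation as a percentage of the blocker-free detergent signal, at matched SNARE density. If they disagree, quote neither as percent fusion, and check that your ranking holds in both. Reserve half your protein, since fusion may need the SM protein.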